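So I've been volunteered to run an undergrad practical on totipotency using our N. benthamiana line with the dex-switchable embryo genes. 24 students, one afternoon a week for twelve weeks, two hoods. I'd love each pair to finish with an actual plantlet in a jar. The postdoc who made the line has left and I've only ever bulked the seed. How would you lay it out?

I'd run dex induction as the experiment, with ordinary hormone regeneration alongside so everyone has a good chance of a plantlet.

Pilot it now with 0, 1, 10 and 30 µM dex, and ask the postdoc for the construct, dose and whether the seed is homozygous. Sow sterile donor plants five weeks before class.

Pilot local induction too. In PLT1/WOX5 tomato, dex throughout the medium gives masses of globules that stall, while a dex bead gives fewer embryos that can become plants. Drop 10 µl of sterile 1.6% alginate into 1% calcium chloride, soak the beads in liquid MS, then in MS with 10 µM dex, and set one on top of each explant on dex-free medium. Your line may differ, so use whichever treatment gives most embryos with cotyledons.

Use MS with 3% sucrose and 0.8% agar at pH 5.8, at 25 °C with 16 hours of light. Six pairs per hood at 25 minutes each fits an afternoon if you pour the plates beforehand.

1. In week 1, pairs practise sterile technique and write predictions.
2. In week 2, each pair sets up duplicate plates of five leaf pieces on solvent control, dex (10 µM in the medium unless the pilot favours another dose or beads), and 1 mg/L BAP with 0.1 mg/L NAA. Include wild type on dex as a class control.
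3. In weeks 3 and 4, they photograph, score and replace contaminated plates. Move induced tissue to dex-free medium after about two weeks, since continued expression tends to block normal development. If using beads, try leaving them until embryos appear.
4. In weeks 5 to 7, they subculture and compare embryos with shoots under the dissecting microscope.
5. In week 8, they move germinated embryos or 1 to 2 cm shoots into jars of hormone-free half-strength MS, three jars per pair. Trim callus from shoot bases to help rooting.
6. In weeks 9 to 11, they score roots and analyse pooled data. Recut stragglers and give them 0.1 mg/L IBA.
7. In week 12, they present their results and jars.

Add dex after autoclaving, once the medium has cooled. If leaves respond poorly in the pilot, try young seedlings, which are often more responsive. Keep a dozen spare cultures yourself, and root some nodal cuttings in week 7 as a last resort.

The plants are transgenic, so check that your containment approval covers the teaching lab, and tell students early that the jars can't go home.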